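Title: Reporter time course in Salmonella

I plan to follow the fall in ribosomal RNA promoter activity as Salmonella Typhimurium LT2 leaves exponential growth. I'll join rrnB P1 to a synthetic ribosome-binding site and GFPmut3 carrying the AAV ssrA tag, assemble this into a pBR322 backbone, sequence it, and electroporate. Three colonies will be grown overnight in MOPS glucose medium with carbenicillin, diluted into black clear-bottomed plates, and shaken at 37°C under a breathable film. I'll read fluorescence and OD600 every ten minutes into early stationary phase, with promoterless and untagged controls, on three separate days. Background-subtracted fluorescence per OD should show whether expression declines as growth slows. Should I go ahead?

Fluorescence per OD reflects production balanced against dilution and degradation, so it matters what else changes as the cells slow down. Dilution falls away, and pBR322 copy number tends to rise. Both could hide or delay a decline, but neither would create one. The AAV tag helps by clearing old GFP, with a half-life of very roughly an hour, although that rate may shift with growth phase. Since rrnB P1 normally shuts down strongly and you are asking about direction, I wouldn't add copy number or turnover measurements.

Plasmid loss is a small concern over one short outgrowth, even though carbenicillin is gradually destroyed. Restriction in LT2 may reduce your transformant yield, but you only need three colonies. The promoterless strain should handle autofluorescence adequately.

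The more serious risk is that late wells are a different environment for GFP than the early wells you compare them with. A dense glucose culture can run short of oxygen even under breathable film, slowing chromophore maturation. It can also produce enough acid to strain the MOPS buffer and dim GFPmut3. With the tagged protein being continually removed, poor maturation would give a falling signal just when you expect the promoter to switch off. Your controls would not reliably expose this, because the promoterless strain makes no GFP and the untagged strain carries a large pool that has already matured. How much it matters depends on the final density, which your glucose concentration will largely set.

I would go ahead with one precaution: keep glucose low, roughly 0.05 to 0.1 percent, so that growth ends through carbon exhaustion while the wells are still likely to be aerated and near neutral pH. I am fairly confident that a clear fall would then reflect reduced expression, although it will lag the promoter and its size will not be a direct measure of the change in transcription.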